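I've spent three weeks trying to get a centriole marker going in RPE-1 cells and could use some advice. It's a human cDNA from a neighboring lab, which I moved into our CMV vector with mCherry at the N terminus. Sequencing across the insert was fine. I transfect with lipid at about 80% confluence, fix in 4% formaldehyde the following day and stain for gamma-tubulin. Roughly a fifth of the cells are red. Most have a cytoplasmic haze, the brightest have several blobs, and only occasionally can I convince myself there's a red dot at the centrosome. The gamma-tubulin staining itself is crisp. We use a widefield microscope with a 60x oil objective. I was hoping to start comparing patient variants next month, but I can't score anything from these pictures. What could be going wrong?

Overexpression is the likeliest cause. Centrioles have few binding sites, so the excess from a CMV promoter becomes haze and aggregates that hide the real signal.

Try a fifth and a tenth as much plasmid, making up the total with empty vector, and fix at 8 to 12 hours as well as 24. On parallel coverslips, remove soluble protein with 0.1% Triton in PHEM for 30 to 60 seconds before fixing, or use methanol at -20°C for ten minutes. Anti-RFP staining will recover a weak signal. Find centrosomes by gamma-tubulin, take stacks at 0.3 micron steps, and concentrate on the dimmest red cells. If dots emerge, the haze was masking them.

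If they don't, suspect the tag, since mCherry can encourage aggregation or block an N-terminal targeting region. Try mNeonGreen or HA at the C terminus, and ask your neighbors which arrangement and isoform worked for them. Also check whether the protein is recruited mainly during centriole duplication, because crowded RPE-1 cells tend to arrest. Plating more sparsely will help with that.

For the variants, I'd start making doxycycline-inducible lentiviral pools as soon as the wild type localizes. RPE-1 cells transfect unevenly, and differences in expression could easily pass for a phenotype. Compare centrosomal intensity above local background at matched expression, and check your line's puromycin resistance before choosing a selection marker.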